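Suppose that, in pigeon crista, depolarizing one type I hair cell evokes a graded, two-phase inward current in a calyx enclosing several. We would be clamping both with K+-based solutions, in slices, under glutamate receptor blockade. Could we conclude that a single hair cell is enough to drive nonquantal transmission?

That inference requires the cell to be the only thing your command can drive. Yet any pipette that loses its seal can expel its contents electrically, and an adjacent membrane may answer as though the cell had signalled.

In young mouse cristae, seal failure produces time-locked fast and slow calyx currents, probably through K+ ejection. Pigeon may behave likewise, and glutamate blockade wouldn't exclude it. Your "single hair cell" could be an open electrode.

Draw the conclusion only if those same sweeps, before leak subtraction, show presynaptic voltage-gated currents and tails, with membrane capacity transients on ±10 mV steps around −100 mV. Check also whether the calyx's on and off jumps are symmetric, and whether its slow time constant matches that following its own +10 mV step. Either favours the artifact. Weigh the hair cell record most heavily, and reject sweeps in which its membrane signatures disappear.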